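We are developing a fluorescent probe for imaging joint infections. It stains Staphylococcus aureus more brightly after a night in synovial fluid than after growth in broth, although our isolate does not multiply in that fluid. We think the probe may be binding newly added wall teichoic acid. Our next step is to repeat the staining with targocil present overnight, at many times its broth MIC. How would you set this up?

First establish that your drug stops the polymer accumulating in synovial fluid. A broth minimum inhibitory concentration (MIC) cannot establish that. In serum, non-replicating S. aureus can keep gaining D-alanylated teichoic acid under heavy doses of this export inhibitor, while inhibitors of the first enzyme, TarO, prevent the gain. If the same happened here, persistent staining could make you dismiss the correct target.

The serum evidence is narrow and may not transfer, so compare the drugs directly. Divide one pool of fluid among no drug, targocil, tarocin A1 (start at 64 µg/ml) and tunicamycin (start at 128 µg/ml). Add an exponential broth reference, and check that viable counts hold.

From equal cell numbers, measure extracted polymer by native electrophoresis with alcian blue, and its D-alanine enzymatically. Confirm that the fluid raises both, then compute (inhibitor − broth)/(fluid only − broth). Interpret staining only where this approaches zero.

Look for agreement between the TarO inhibitors, and check peptidoglycan, which tunicamycin can also affect. Expect some staining regardless, because existing polymer remains.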